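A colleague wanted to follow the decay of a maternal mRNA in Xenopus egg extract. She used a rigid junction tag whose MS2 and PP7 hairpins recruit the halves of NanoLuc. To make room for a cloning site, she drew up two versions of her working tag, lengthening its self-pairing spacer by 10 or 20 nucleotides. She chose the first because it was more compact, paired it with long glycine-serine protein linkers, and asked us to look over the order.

The compact version is the one more likely to be dark. Her added nucleotides form both strands of a helix, so halve their number before applying 33 degrees and 0.28 nm per base pair. Ten nucleotides make five pairs and rotate one hairpin about 165 degrees, turning its reporter half away from its partner. Twenty make ten pairs, giving about 330 degrees and 2.8 nm of extension. Multiplying nucleotides directly by 33 would wrongly credit the shorter insert with nearly a full turn.

The long linkers are unlikely to save it. Poor orientation can reduce light to background even with flexible linkers, whereas extra distance at the right orientation usually just dims it.

She should fold both complete tags to confirm the pair counts and provisionally favor the longer insert. Because this rule is inferred from one scaffold family, she should also test additions from 0 to 24 nucleotides at matched RNA amounts, dividing each reading by that of reporter without RNA. A dip followed by partial recovery would support the choice.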